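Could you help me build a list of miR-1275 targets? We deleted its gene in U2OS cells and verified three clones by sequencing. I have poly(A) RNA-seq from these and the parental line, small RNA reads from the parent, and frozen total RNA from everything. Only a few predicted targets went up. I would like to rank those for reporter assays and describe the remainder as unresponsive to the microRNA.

The usual approach is to intersect upregulated genes with seed matches, but that assumes your clones lost the microRNA, which genotyping cannot show. Like miR-4466, miR-1275 is annotated on chromosome 6 yet also matches transcribed ribosomal DNA (rDNA), largely missing from older assemblies. Labs disagree about whether the repeats yield mature miR-1275. Your deletion may have removed all of it, so find out before ranking anything.

1. Thaw the RNA and assay mature miR-1275 in every clone and the parent. Use a synthetic pool without the target for background. Everything else depends on this measurement.
2. Divide each clone's normalised, background-corrected level by the parent's. This approximates output from other sources over total mature output. Counting repeats won't do, since their activity varies.
3. List possible sources by querying a telomere-to-telomere assembly with the mature sequence alone. Hairpin flanks could hide a match.
4. Remap your small RNA reads with multimappers allowed and ribosomal filtering off. Count them on a reference comprising the annotated locus, housekeeping controls and a whole rDNA unit of about 45 kilobases, intergenic spacer included.
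5. Inspect stranded PRO-cap and PRO-seq for matching starts and 3′ ends, assigning loci by reads that run beyond the common sequence. The candidate is a 50-nucleotide spacer promoter transcript. Any hit within the transcribed spacer instead needs α-amanitin, rRNA-depleted NET-seq, where you want reproducible hairpin-forming peaks of similar width. Check the ends in a second cell type, remembering that transcription only nominates a source.

If the mature RNA is gone, rank seed-bearing genes by how strongly and consistently they rise across clones. If much remains, unchanged genes may simply still be repressed. In that case, try an antisense inhibitor against the mature sequence, with a matched control, before calling anything unresponsive.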